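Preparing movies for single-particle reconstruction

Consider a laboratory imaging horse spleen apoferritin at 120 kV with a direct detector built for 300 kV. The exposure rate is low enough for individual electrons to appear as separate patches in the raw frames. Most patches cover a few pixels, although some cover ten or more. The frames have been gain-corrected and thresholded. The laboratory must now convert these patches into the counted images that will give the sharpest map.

The conversion should depend on patch size. Place a patch of one to four connected pixels at its sub-pixel, intensity-weighted centroid. For a patch of N pixels, where N is at least five, deposit 1/N in every pixel it covers.

Using centroids throughout seems natural, but large patches contain weak charge far from the entry point, an effect that simulations attribute to backscattering. Their centroids are therefore poorer guides than their brightest pixels, and their unweighted centres are poorer yet. Even spreading outperforms all three because it preserves coarse information while suppressing high-frequency noise. Small patches are already well located and should remain points.

The boundary and ranking are established for only one detector model. Check them with reconstructions from each patch size, matching event counts, particles and alignments, and set the boundary where half-map Fourier shell correlation worsens abruptly.

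Finally, repeat processing from motion correction so that alignment also improves. Expect a few tenths of an ångström at best in most cases, since chromatic aberration can still limit the map.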